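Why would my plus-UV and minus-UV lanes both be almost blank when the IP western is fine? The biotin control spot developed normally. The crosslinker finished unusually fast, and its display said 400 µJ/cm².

The UV dose was almost certainly too low. A usual CLIP dose at 254 nm is 150 to 400 mJ/cm², so 400 µJ/cm² is a thousandth of the 400 mJ/cm² you probably intended. That explains the short run and leaves your plus-UV sample effectively uncrosslinked. The protein still immunoprecipitates, but the RNA is lost in the washes and gel, and the control spot only shows that biotin detection works.

Check the units on the panel or in the manual. Many crosslinkers display energy in units of 100 µJ/cm², so 400 mJ/cm² is entered as 4000, and an entry of 400 delivers 40 mJ/cm², which is still tenfold too low. On a machine reading in J/cm², enter 0.4. Time the next run, which should typically take a minute or a few, depending on the lamps. If it still ends within seconds, have the sensor and output checked with a UV meter, or borrow another machine. Confirm that the bulbs are 254 nm while you're there.

Repeat with fresh cells, rinsed in cold PBS and left under only a thin film, with the lid off and the dish on a chilled tray. Warm the lamps with an empty run first and keep the sensor uncovered. The existing IPs can't be rescued by irradiating them now, although spare lysate is fine for westerns or as a minus-UV control. Keep the rest of the protocol unchanged, and include a low and a high RNase condition. You should see a smear above your protein that collapses towards its size with high RNase, while minus-UV stays nearly blank.

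If it is still blank at a verified dose, suspect the RNA labelling next, and try fresh ligase, ATP and biotin label, checking the dephosphorylation step if you use pCp-biotin. After that, try less RNase. Running a reliable crosslinker such as hnRNP C or PTBP1 alongside will separate a protocol fault from a target that simply crosslinks poorly.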